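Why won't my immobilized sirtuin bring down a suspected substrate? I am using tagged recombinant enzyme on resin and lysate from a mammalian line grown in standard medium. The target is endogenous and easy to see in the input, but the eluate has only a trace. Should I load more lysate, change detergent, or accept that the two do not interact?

An input band measures how much protein is present, without telling you how much carries the acyl group your enzyme recognizes. Cellular sirtuins may have removed that group already, and enzymes often bind product less tightly than substrate. Changing detergent or adding inhibitor at lysis will not replace it. The important change comes before harvest.

1. Expose living cells to 10 mM nicotinamide for 24 hours, with a matched vehicle set. Adjust dose and duration according to target acylation, target abundance and viability.
2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin at 14,000 × g for 10 minutes. Extract nuclei only if the target remains in the pellet.
3. Mix roughly 500 µg of each lysate with 30 µg immobilized enzyme, and separately with tag-only resin, overnight at 4°C. Leave out NAD⁺, which would allow turnover. Wash five times in lysis buffer.
4. Blot and divide each bound signal by its own input, because treatment can alter expression. If prior deacylation was the obstacle, the treated ratio should be higher.
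5. Immunoprecipitate the target from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. Probe for several acyl groups, since propionylation can climb while acetylation stays faint. These inhibitors protect the marks, but whether they help during bait binding is untested.

The support is qualitative and comes from just one enzyme and prey pair, so let your vehicle control tell you whether it applies. Partners that bind regardless of acylation may need no treatment, and co-immunoprecipitation can still detect endogenous complexes without it. Nicotinamide also affects sirtuins broadly, and the mark that accumulates may not be the one your enzyme removes. Settle that with a direct deacylation assay.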